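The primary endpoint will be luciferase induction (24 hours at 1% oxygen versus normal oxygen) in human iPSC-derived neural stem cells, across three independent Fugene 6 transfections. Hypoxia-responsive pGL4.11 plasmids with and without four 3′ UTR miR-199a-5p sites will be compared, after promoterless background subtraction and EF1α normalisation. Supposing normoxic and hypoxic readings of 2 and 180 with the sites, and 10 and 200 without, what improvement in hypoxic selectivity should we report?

Selectivity here is a ratio of ratios, so I first work out each induction: 180/2 is 90-fold with the sites, and 200/10 is 20-fold without.

Reporter assays like this were developed in robust, easily transfected cell lines. They assume signal well above background and a reference that treats the compared constructs alike. Neural stem cells can transfect modestly, which makes me look at the reading of 2. Background has been subtracted, though, and the true value would have to be about 9 to erase the advantage. Uncertainty there could widen the interval, but an error that large is unlikely with a measurable signal. Hypoxia might also shift EF1α-driven expression, but a shift shared by both constructs cancels in the comparison.

Could the repeated insert simply impair transcription, whatever the microRNA does? A constant penalty would reduce both readings proportionally and leave induction unchanged. Here the construct keeps 90% of its hypoxic output but only 20% of its normoxic output, so a general penalty can be only about 10%. The pattern instead fits repression that lifts when miR-199a-5p falls in hypoxia. A seed-mutant insert would confirm that mechanism, but the selectivity measurement doesn't depend on it.

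I would report a 4.5-fold improvement in hypoxic selectivity, from 20-fold to 90-fold induction, with an interval calculated from the log ratios of the three transfections. I would add that the gain comes from an 80% reduction in normoxic leak, at the cost of only about 10% of hypoxic output.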